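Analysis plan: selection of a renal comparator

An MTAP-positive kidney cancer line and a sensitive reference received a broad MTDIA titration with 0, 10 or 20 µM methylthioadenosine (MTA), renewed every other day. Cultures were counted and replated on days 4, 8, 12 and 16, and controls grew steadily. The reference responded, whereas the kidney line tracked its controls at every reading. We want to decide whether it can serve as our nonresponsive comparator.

We will accept the kidney line as the comparator. False resistance is a concern when treatment stops after about six days or lacks added MTA, because slow responders can need about 12 supplemented days to show an effect. These cultures had 16 days without any emerging response, so no extension is needed.

We will correct counts for cells discarded at replating, divide by the corresponding MTA-only counts and plot the ratios against dose. The IC50 will be reported as above the highest dose tested, together with the duration and MTA concentrations.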